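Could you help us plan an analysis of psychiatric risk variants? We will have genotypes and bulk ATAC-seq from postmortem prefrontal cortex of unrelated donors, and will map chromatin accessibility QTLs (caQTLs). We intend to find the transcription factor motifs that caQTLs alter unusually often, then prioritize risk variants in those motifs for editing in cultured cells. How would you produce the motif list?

Run the comparison across all peaks, and also run it inside the regions characteristic of each cortical cell population. In the eye-antennal disc of inbred flies, stopping at the pooled comparison loses dozens of motifs. That benefit has not been established for human tissue or unrelated donors, so your plan should include its own test of it.

Start with a separate single-cell ATAC atlas of cortex. Use cisTopic to group co-accessible regions into topics, and turn these into sets with a binarization threshold of 0.985. From across those sets, randomly choose 40,000 SNPs showing no association with accessibility (FDR above 0.95).

Score each SNP's two alleles with Cluster-Buster, recording gains or losses greater than 3. For every motif and set, use Fisher's exact test to compare the frequency of such changes between caQTLs and controls. Both groups must come from that set. Otherwise, a motif that is simply common in oligodendrocyte enhancers could appear enriched among their caQTLs. Apply one multiple-testing correction covering every motif in every set, and collapse lookalike motifs into families.

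Next, find out whether arbitrary sets would do as well. Thin the data to one caQTL per peak and redo the pooled and within-set tests with a shared cutoff and control pool, keeping controls confined to their sets. Tally the families that appear only within sets. Do the same after reassigning peaks among sets about 100 times, with each peak's caQTL and controls attached, roughly preserving set sizes and caQTL numbers.

If your real tally looks like the shuffled ones, rank risk variants by the pooled motifs and attach no cell-type claims to the extras. If it stands clearly above them, add the extra families as candidates and put risk variants that alter them on your editing list.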